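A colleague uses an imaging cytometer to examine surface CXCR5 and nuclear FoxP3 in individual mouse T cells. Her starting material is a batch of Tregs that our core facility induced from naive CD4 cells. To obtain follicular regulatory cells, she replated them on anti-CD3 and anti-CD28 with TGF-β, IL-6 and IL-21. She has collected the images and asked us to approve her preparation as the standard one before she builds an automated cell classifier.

The preparation needs revising. These Tregs acquired FoxP3 in a dish, and such cells tend to lose it in IL-6 and IL-21. Most cells that gain CXCR5 will therefore lack nuclear FoxP3, whichever instrument examines them. She can check this in her existing images by scoring both markers in each cell.

She should replate the facility's Tregs with only TGF-β, anti-IFN-γ and anti-IL-4. Reasonable doses to titrate from are 5 ng/mL TGF-β and 10 µg/mL of either antibody. TGF-β itself promotes CXCR5. IL-2 should be left alone, because supplementing it holds CXCR5 down and blocking it weakens FoxP3.

Future batches can skip the separate Treg stage. She can activate 4×10⁴ naive cells in 200 µL complete RPMI per flat-bottom 96-plate well, coated with both stimulating antibodies at 2 µg/mL, with those same three additives present from the outset. That route should give some 40% or more double-positives after 3.5 days. As the evidence comes from a single laboratory, she should confirm the yield before training her classifier.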